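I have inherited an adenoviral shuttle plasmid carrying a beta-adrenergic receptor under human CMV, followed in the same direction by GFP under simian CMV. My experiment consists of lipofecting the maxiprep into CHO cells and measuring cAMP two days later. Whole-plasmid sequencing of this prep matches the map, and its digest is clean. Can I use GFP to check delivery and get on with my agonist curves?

You are putting the plasmid itself into the cells, so there is no round of virus growth, and you can go ahead. Tandem human and simian CMV promoters become a problem when an adenoviral vector is amplified. There they can recombine despite only about 61% identity and delete the intervening gene. Such plasmids can propagate stably in bacteria, and you have already verified the very DNA that your cells will receive.

Transfect equal amounts of DNA into equally seeded wells, with a GFP-only plasmid as the control for endogenous responses. Check that the proportion of green cells is similar across wells. At two days, apply an agonist dilution series, including vehicle and a forskolin positive control. Convert the readings to cAMP using your standard curve, then fit a four-parameter logistic curve against log concentration. Repeat with independent transfections and report the EC50 with its uncertainty.

GFP is a reasonable delivery marker here, and this experiment gives you no reason to change either promoter.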